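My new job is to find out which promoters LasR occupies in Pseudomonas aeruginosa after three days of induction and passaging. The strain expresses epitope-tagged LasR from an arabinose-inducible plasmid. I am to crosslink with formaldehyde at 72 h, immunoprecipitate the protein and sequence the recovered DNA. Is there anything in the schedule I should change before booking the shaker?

A harvest this late would worry me if I were reading deaminase edits. With LasR–AIDΔ in P. aeruginosa lacking uracil-DNA glycosylase, bulk promoter editing tops out around 24 h, and further induction and passaging lowers it.

But I am crosslinking and pulling down a tagged protein. My signal reflects where LasR sits when the formaldehyde goes in, and it does not depend on inherited marks building up. The question concerns day three, so I will crosslink at 72 h as planned, with the usual input and untagged controls.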